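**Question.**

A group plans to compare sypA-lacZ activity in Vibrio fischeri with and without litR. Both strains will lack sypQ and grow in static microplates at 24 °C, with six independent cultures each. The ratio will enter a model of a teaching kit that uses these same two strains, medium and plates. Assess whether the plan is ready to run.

**Model answer.** The shared deletion invites scrutiny, because an engineered background can produce effects that are wrongly ascribed to normal cells. Indeed, for unknown reasons, litR loss about doubles this reporter in static cultures lacking the polysaccharide gene sypQ, while scarcely affecting matrix-intact cells. A claim about wild-type biofilms would need the intact pair.

That error requires carrying a result from one background into another. Here the model describes the very strains and conditions being measured, so any interaction between the mutations belongs in it.

The plan is ready, and needs no extra strains. Grow the two together under the kit's conditions, read OD600 from the assayed suspensions, and calculate Miller units. Give the model the mutant-to-control ratio, with its confidence interval and the absolute difference.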